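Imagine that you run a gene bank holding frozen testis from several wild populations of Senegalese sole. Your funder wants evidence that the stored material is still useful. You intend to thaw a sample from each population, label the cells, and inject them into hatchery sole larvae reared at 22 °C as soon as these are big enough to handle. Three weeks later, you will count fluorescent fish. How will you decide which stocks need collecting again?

Before you judge any stock, get the age of the hosts right. Inject when metamorphosis begins, about 10 days after hatching, at 5.2 mm. You can then expect roughly a quarter of the larvae to carry labelled cells at three weeks. Inject on day 6, or leave it until day 16 or 20, and you get less than half of that. You could end up replacing perfectly useful material. So give every population hosts at the onset of metamorphosis, divide labelled larvae by larvae injected, and use those rates to decide which stocks need a closer look.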